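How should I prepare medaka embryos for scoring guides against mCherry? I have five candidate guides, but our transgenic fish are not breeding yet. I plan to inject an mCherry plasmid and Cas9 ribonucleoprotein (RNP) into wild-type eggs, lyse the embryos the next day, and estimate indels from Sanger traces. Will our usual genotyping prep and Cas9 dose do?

**Best answer:** I would change both, especially the prep. Cutting and repair happen mainly in nuclei, so plasmid left in the cytoplasm probably stays unedited. Whole-embryo PCR amplifies those copies too, and a good guide can look dead. Washing cannot remove DNA inside cells, so purify nuclei.

Inject the plasmid and RNP separately, using about twice your genomic RNP dose. Then work cold:

1. Dechorionate and wash 20 embryos. Homogenize them in 20 µL of 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6.
2. Spin at 10,000 × g for 8 minutes and remove the supernatant.
3. Resuspend in 200 µL of buffer, underlay with 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. Repeat with the pellet.
4. Digest the nuclei with proteinase K, heat-inactivate, amplify with backbone primers, and analyze with TIDE.

This recipe has limited support in 24-hour zebrafish and is untested in medaka. First clone a medaka target with a proven guide, and check that both plasmid and chromosome are edited in the same nuclei.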